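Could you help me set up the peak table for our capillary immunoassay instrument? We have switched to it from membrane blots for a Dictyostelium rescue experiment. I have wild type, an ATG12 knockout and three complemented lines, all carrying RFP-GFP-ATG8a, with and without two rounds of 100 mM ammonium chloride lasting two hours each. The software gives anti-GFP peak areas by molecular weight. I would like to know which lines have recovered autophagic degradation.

Put your product window around 54 kDa. In these cells, the reporter can shed ATG8a and leave RFP and GFP in one piece. The usual 27 kDa free GFP window may be empty even in wild type, making rescued and unrescued lines look identical.

1. Keep the whole 20–100 kDa trace. Work out the expected masses with your linkers included.
2. Apparent sizes can shift in capillaries, so identify peaks by running anti-RFP and, if available, anti-ATG8a. Both main peaks should contain RFP, but only the intact reporter, around 70 kDa, should contain ATG8a.
3. Subtract the baseline from the anti-GFP trace. Divide the RFP-GFP area by the sum of the RFP-GFP and intact reporter areas.
4. Verify that treated wild type exceeds the treated knockout, since this fragment pattern is not established for every construct.
5. Should an autophagy-dependent free GFP peak appear, add its area above and below the division line.

Rescue should move the ratio back toward that of equally treated wild type. Report it as relative cleavage, because it does not measure a rate.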